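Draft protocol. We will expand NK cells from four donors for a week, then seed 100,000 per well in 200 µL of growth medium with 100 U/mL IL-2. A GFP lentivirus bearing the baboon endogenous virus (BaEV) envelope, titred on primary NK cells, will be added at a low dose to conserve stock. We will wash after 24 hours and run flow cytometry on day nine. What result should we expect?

Comments. Most readers would ask whether the titre applies to these cells, but it comes from NK cells, so the dose can be trusted.

Less obvious is that a binding step will take place in a liquid designed for growth. Conditions borrowed from another job can limit a process unnoticed, because every well shares them and no comparison exposes them. That includes physical conditions such as viscosity, which may affect how long a particle stays against its receptor.

Here the liquid is about 0.8 centipoise (cP), whereas BaEV transduction of NK cells works best near 3 cP. Longer contact is an unproven explanation, and would not by itself predict that peak. Expect some green cells, but far fewer than this dose could give, a shortfall easily blamed on the donors.

Thickening with methylcellulose raises reporter transduction roughly five- to eightfold without detectable toxicity. It outperforms commercial enhancers, which add nothing on top. Amend the draft as follows.

1. Prepare 3% methylcellulose, roughly 56 kDa, in basal medium, and calibrate 0.1–0.8% dilutions by capillary viscometer at 37°C.
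2. Bring the final mixture to 3 cP, counting the liquid added with cells and vector.
3. For each donor, include unthickened wells and a viscosity on either side, since the benefit falls beyond the peak.
4. Wash with warm medium at 24 hours, and count viable GFP-positive cells on day nine.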